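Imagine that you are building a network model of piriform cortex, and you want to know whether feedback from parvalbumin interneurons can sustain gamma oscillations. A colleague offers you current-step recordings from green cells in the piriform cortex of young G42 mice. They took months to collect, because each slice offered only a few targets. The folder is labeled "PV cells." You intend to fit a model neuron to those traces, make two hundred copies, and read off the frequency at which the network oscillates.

Before you fit anything, ask why there were so few targets. It is tempting to assume that the line labels its usual cells, only fewer of them. But a transgene captures a subset, and in a new region it can capture another type altogether.

That is what happens here. In neocortex, G42 cells are fast-spiking. In piriform, they adapt strongly, have resistances around 450 megohms and millisecond spikes, and top out near 70 hertz. Their time constant is about 20 milliseconds, roughly four times that of local PV-Cre cells. You could fit them perfectly and still give your network the wrong inhibitory timing.

So what do you do? First, compare the label with a PV-Cre reporter. You should expect far fewer G42 cells, concentrated in deep layer 3 and the endopiriform area.

Second, inspect the stimulus. The right increment is the voltage change you want divided by resistance. Ten picoamps gives about 4.5 millivolts here, so use five to ten for passive properties and ten near rheobase. Twenty kilohertz sampling will do, though narrow spikes need more.

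Third, ask for green neocortical cells recorded in the same slices. If those fire normally, you can hardly blame the slicing.

Fourth, obtain piriform PV-Cre recordings. For every cell, extract resistance, time constant, rheobase, half-width, maximum rate, sag, the last interspike interval divided by the first, and interval variability. Subtract each feature's mean, divide by its standard deviation, and cluster with Ward's method. If the G42 cells form their own branch, fit your PV neuron to the PV-Cre data. That decision matters most for your model.

Finally, stain for parvalbumin, because its presence in these G42 cells has not been established. My numbers are provisional and apply to juveniles, so an adult model needs adult recordings.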